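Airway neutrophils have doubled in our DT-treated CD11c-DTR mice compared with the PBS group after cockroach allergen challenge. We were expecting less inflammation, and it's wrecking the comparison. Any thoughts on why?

The likeliest cause is the depletion itself. DT produces a well-described neutrophilia in CD11c-DTR mice, with release from the bone marrow within about a day, so more neutrophils are available when cockroach extract hits the airway.

Next is the loss of alveolar macrophages, which are CD11c-high and are killed too. They normally dampen inflammation and clear dying neutrophils, which matters with an extract that often carries plenty of endotoxin. Less likely is inflammation from the DT preparation itself, mainly a concern if you give it into the airway. If you dose repeatedly, check weights as well, because repeated systemic DT makes this strain ill and can be lethal.

To separate these, run DTR mice with PBS or DT, each with saline or allergen, plus challenged transgene-negative littermates given DT. A single intraperitoneal dose of about 4 ng/g is usual. Count blood neutrophils just before challenge, then lavage neutrophils and macrophages at harvest. Raised blood counts before challenge, only in DT-treated transgenics, support the systemic effect. An excess confined to the airway points towards macrophage loss, while a rise in the littermates calls for a new DT lot or a lower dose.

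If macrophages are responsible, transfer wild-type alveolar macrophages intratracheally, as they resist DT, or use Zbtb46-DTR bone marrow chimeras, which spare them. Putting CD11c-DTR marrow into wild-type hosts solves the repeat-dose toxicity. The systemic neutrophilia is harder to escape, since other DC depletion models can show it too, so the best test is to add back wild-type DCs and see which readouts recover. I'd keep anti-Ly6G in both groups as a fallback, because it adds its own confounders.

Your current experiment may still be usable. Compare absolute eosinophil counts, Th2 cytokines from restimulated mediastinal nodes, and mucus staining, since the extra neutrophils distort percentages and total counts. The allergic response may well have fallen as you expected.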